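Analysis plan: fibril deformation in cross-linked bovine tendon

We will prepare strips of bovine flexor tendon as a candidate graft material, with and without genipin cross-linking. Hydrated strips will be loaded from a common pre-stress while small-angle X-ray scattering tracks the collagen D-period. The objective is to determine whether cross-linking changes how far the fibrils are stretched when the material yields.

Fibril strain, (D − D₀)/D₀, depends on the starting period as well as the period reached, and equal pre-stress does not guarantee equal starting periods. In rat-tail tendon, 30 mM methylglyoxal lowers D₀ by approximately 1–2 nm. No such shift is established for genipin or bovine tissue, so we will assume neither a changed nor a constant baseline.

Before normalisation, D₀ will be extracted from each strip's initial frame and compared between groups under matched pre-stress and hydration. Conventional strain will be the outcome if the difference lies within measurement precision or is small relative to the untreated strips' extension to yield.

A larger difference would make strain ambiguous, and our first-line analysis will then be absolute D at tissue yield, defined by a 0.2% strain offset. Cross-linked-minus-control differences will be partitioned as Δextension = ΔD_yield − ΔD₀, with both components presented beside strain and stress. We will conclude that cross-linked fibrils attain a longer or shorter period only when absolute D differs in that direction.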